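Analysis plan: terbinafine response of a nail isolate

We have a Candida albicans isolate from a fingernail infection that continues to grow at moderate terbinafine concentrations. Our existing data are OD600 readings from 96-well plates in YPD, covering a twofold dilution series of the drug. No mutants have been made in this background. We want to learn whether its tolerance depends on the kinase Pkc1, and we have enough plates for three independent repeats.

We will inhibit Pkc1 with staurosporine. Cercosporamide would ordinarily be preferred for its selectivity, but it can fail to enhance terbinafine even though genetically impairing Pkc1 causes hypersensitivity. It reportedly even protects hypersensitive mutants from the drug. An inactivating interaction is suspected but unproven, and the evidence is narrow, so this plan includes compatibility checks.

1. We will titrate staurosporine alone in twofold steps from about 5 to 1,000 ng/mL and select the highest dose preserving about 90% of growth. A reference dose with terbinafine is 37.5 ng/mL, but our titration will decide.

2. We will run the terbinafine series with and without that dose, including concentrations that alone inhibit growth by less than half. Solvent will be matched across wells, and OD600 will be read after 48 hours at 30°C.

3. We will calculate relative growth as (well − blank) / (matching terbinafine-free control − blank). The control for combination wells is staurosporine alone.

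4. We will compare the two MIC80 values, each defined as the lowest concentration giving relative growth of 0.20 or less. A reproducibly lower value with staurosporine will count as enhancement.

5. Before accepting a negative result, we will confirm that the inhibitor enhances micafungin. Because this establishes only activity, we will also inspect inhibitory terbinafine concentrations for better growth with the inhibitor, which signals antagonism. If we can borrow a hypersensitive strain, we will test for rescue. Rescue would make the negative result uninformative and require a different inhibitor.

Enhancement will be reported as support for Pkc1 involvement. Staurosporine inhibits many kinases, so firm attribution in this isolate will await genetic confirmation. A negative result that passes the checks may be real. Any additional antifungal will receive its own compatibility check, even if it also targets ergosterol synthesis.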